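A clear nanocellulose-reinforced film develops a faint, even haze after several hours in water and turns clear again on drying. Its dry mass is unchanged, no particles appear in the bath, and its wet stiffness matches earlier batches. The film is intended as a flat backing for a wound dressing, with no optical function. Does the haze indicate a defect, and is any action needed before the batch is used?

No, this doesn't indicate a defect, and you can use the batch as planned. A faint, even haze that clears on drying is common in nanocellulose composites. Water collects around the hydrophilic cellulose and creates small regions with a different refractive index, which scatter light until they dry out.

Your checks cover the main concerns. Unchanged dry mass and a clean bath argue against leaching or shedding, and normal wet stiffness shows that the reinforcement is working as before.

No action is needed beyond your usual release checks. Note the reversible haze in the batch record, ideally with wet and dry photographs, so that nobody rejects a good film or mistakes the clouding for a change in the wound beneath it.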